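To learn where a vanishing protein goes, cell biologists stop digestion in lysosomes with bafilomycin and see where it collects. After long treatment, however, a Golgi protein bound for destruction can stay in the Golgi, probably because that compartment depends on the same drug-sensitive pump. Delivery to lysosomes is then underestimated.

Embryologists inject Smad6 mRNA into sea urchin embryos to silence the patterning signal BMP. Slightly too much also silences responses to another signal, Nodal, probably through related machinery, and BMP appears to govern more tissue than it does. In both fields, two effects are entered under one name.

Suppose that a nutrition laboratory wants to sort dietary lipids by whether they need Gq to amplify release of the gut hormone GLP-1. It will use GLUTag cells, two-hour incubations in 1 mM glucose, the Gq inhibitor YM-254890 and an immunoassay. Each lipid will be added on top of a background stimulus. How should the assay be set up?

Here, too, a pathway's share will be whatever one inhibitor removes. Anything else that the inhibitor does to the outcome will be included in that share. The counterpart of the Golgi, or of Nodal, is the response to the background stimulus. If that weakens, a lipid can appear to need Gq when it doesn't: losing a third of overall secretion exactly cancels an intact 50% boost.

The obvious stimulus, forskolin with IBMX, raises cAMP directly and seems independent of Gq. Yet YM-254890 suppresses the secretion it evokes in these cells, for unknown reasons. Careful dosing can make Smad6 selective, but this suppression persists even at 100 nM.

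Start instead with 300 nM PMA, a protein kinase C activator whose effect the inhibitor spares. Measure basal, PMA-only and PMA-plus-lipid secretion, each with and without inhibitor. Confirm that the PMA response holds and that the lipid still adds to it, then compare the lipid's percentage boost in the vehicle group with its boost in the inhibitor group.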